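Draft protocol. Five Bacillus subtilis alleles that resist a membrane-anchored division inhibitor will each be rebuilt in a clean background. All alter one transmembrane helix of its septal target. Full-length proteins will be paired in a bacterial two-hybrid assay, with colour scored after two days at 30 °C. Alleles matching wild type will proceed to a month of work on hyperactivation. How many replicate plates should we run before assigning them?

Comments. Unlinked suppressors would be the usual concern, but rebuilding each allele deals with them. The weaker link is that an unchanged signal in a substitute host is being taken to mean an unchanged association in the native cell. Such a signal can persist when the native association has failed. Why is unknown, although overexpression or additional contacts might contribute.

Here an allele that no longer brings inhibitor to the septum could match wild type on every plate. Replication would only make you surer of the wrong assignment, and the month would go to hyperactivation that may not exist. How often this happens isn't established, but helix substitutions can abolish recruitment without visibly changing the full-length colour, so put your replicates into these steps.

1. With each allele at the native locus as the only copy, image fluorescent inhibitor alongside an independent division marker. Score the fraction of rings containing inhibitor in independent cultures.
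2. Confirm that the fusion is intact and similarly abundant. If so, diffuse inhibitor with intact rings means failed recruitment.
3. Find a stable inhibitor segment that localizes alone, toxic or not. If there is one, repeat the two-hybrid with it, keeping the full-length protein alongside.
4. Measure cell length without inhibitor, and reserve the activation work for alleles that still recruit or make short cells.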